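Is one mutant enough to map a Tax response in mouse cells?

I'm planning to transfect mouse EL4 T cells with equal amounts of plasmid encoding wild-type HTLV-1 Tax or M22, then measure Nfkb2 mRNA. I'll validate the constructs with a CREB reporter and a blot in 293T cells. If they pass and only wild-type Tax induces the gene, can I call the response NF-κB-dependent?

Not from that alone, because equal plasmid need not give equal protein. In human Jurkat T cells, NF-κB activity stabilizes Tax, and NF-κB-defective mutants are scarce. Such mutants can still activate a CREB reporter and express almost normally in 293T cells, so both your validations could pass regardless. ACHP and dominant-negative IκBα lower Tax too, so they wouldn't settle it.

That doesn't tell us what EL4 cells do, and even the existing results differ from lab to lab. Blot Tax from the very EL4 cultures that supply your RNA, using unsaturated signals, a loading control and three separate transfections. If both proteins are clearly present at equal levels, interpret as you intended.

If M22 is lower, I can't promise this will resolve it, but try stepping down the wild-type plasmid at fixed total DNA. Check that similar fractions of cells express Tax, and plot induction against protein. If wild-type Tax induces much better at M22's level, that supports NF-κB involvement, although M22 could have other defects. Otherwise, report that you can't separate lost signaling from lower Tax.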